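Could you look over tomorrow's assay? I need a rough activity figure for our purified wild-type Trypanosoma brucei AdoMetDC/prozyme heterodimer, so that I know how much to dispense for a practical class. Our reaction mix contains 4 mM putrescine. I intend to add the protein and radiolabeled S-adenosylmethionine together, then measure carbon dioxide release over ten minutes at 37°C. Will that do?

The carbon dioxide you collect reflects how active the enzyme is during those ten minutes, so the figure is useful provided the enzyme is already close to its working level when substrate arrives.

That can be a problem for forms of T. brucei AdoMetDC that putrescine stimulates strongly, such as the enzyme without prozyme. The purified enzyme is reported to attain full activity with putrescine after two hours of preincubation at 37°C, while its basal rate stays put. For such a sample I would hold tubes with and without putrescine before adding substrate, to avoid understating the stimulation.

Your protein, however, is the wild-type heterodimer. It hardly responds to putrescine even when given those two hours, so there is no sizable stimulation for an immediate assay to miss.

Bring the mix to 37°C, add protein and substrate, and include a blank without enzyme. Use a couple of dilutions to find one at which product accumulates linearly. Run the assay straight away as you planned, and size the class aliquots from that rate.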